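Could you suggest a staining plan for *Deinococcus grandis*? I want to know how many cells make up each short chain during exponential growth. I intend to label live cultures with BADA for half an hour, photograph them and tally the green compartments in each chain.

A green boundary appears only where wall incorporates and keeps the probe, so compartments need not equal cells. In live, exponential *D. radiodurans*, this pulse can leave septa dark. That isn't established for your species, but it would make you undercount.

Include the membrane dye Nile Red. Start with 31 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, rinse and image promptly. View each channel separately, using settings where a Nile Red-only sample shows no green septa. Count using completed red septa, and keep both dyes if green misses any.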